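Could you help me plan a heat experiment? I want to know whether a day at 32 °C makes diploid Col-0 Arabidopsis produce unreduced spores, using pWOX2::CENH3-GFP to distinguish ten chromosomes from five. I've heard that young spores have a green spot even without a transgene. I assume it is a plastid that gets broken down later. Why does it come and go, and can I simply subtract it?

The spot is native fluorescence, typically present from meiocytes until the mid-uninucleate stage, but plastid breakdown is only a guess. Subtraction won't help, since your marker appears only in late uninucleate spores. Labs get differing results, so image wild-type and diploid reporter plants at matched settings across stages, including heated wild type. Require a stage where wild type has no spot and unheated reporter nuclei mostly show five dots, never more. Try late uninucleate spores first. If they pass, compare treatments there, treating counts near ten as unreduced because counts run slightly low.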